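Put T cells in a well with tumour cells, wait three days, and ask whether they have multiplied. Some that haven't are perfectly good killers. Division takes additional encouragement, which the tumour possibly fails to provide.

Or mate two fungi and count colonies bearing both parents' drug resistances. Certain mutants fuse normally yet score badly, probably because their fused cells fail to grow afterwards. In each case we have set a harder examination than we intended.

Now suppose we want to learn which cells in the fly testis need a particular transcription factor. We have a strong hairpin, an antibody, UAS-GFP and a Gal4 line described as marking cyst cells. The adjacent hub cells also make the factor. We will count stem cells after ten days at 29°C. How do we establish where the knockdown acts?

If we simply look for green, we set the harder examination again, and some active cells may fail it. Silencing is our killing or fusion; accumulating visible GFP is our growth. We could credit cyst cells with a job done by the hub.

RNAi can extend past a driver's visible reporter, probably because weak Gal4 activity suffices. In the ovary, c587 depletes cap cells that show no GFP, even with rearing at 18°C. Whether our hub behaves similarly needs testing. So stain for the factor after those same ten days, identify the hub with Fasciclin III, and compare it with control hubs. If it has lost protein, separate the candidates with another driver, also checked by staining.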